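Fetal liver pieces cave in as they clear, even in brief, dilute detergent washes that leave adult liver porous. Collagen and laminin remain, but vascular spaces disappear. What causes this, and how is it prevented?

The likeliest cause is mechanical collapse. Fetal liver is mostly cells, with sparse, lightly crosslinked collagen that cannot hold vessels open once those cells go, however mild the detergent.

- Crosslink fresh pieces before any detergent, while cells still hold their shape. Agitate for 5 minutes at room temperature in freshly made 5 mM EDC in 0.1 M MES, pH 4.7, then rinse well. EDC should stay outside intact cells, leaving them removable. This pancreas recipe is unproven for liver or detergents, so find the mildest effective dose and recheck residual DNA and membrane proteins.
- If they still slump, support pieces in 1 to 2% low-melting agarose before clearing, and allow longer washes.
- Keep them submerged during clearing, exchanging solutions partially without shaking.
- Work cold with protease inhibitors during nonionic washes, since released enzymes may add to the weakening.

Compare pieces with and without EDC or support while still submerged. If spaces vanish only after sectioning, switch from paraffin to cryosections. Failing that, use older fetal tissue or perfuse intact liver at low pressure through the umbilical vein.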